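Adding something to a system usually changes more than the property under test, and a control that omits it cannot separate those changes.

A transporter in negatively charged lipid vesicles, in low-salt buffer, can stop working without calcium and restart when calcium returns. This looks like regulation. Yet magnesium serves equally well, probably because the membranes simply need divalent ions.

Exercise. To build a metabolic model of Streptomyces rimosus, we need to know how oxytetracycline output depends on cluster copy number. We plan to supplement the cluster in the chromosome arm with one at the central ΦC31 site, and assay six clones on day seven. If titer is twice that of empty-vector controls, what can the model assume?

Solution. The addition brings a placement that the control lacks, so any benefit of placement will be credited to quantity. Just as calcium also supplies charge, the second cluster also supplies a new chromosomal context. The model could therefore overstate dosage, even with an exact doubling.

One relocated copy can yield as much as two copies. It can also give no gain, and laboratories' results differ, so test this strain. Delete the native cluster, confirm that production stops, and integrate one verified copy at the ΦC31 site. Ferment several clones beside the other strains. If they match the two-copy strain, relocation suffices. Attribute the whole gain to dosage only if they match the empty-vector control.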